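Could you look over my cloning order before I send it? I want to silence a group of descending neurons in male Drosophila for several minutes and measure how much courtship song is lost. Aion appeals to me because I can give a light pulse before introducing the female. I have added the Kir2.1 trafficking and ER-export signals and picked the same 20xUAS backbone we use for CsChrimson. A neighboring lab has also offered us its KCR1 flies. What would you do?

Switch the Aion order to a 5xUAS backbone such as pUAST-attB. With those signals, 20xUAS can impair behavior before activation, and males that already sing poorly would understate your neurons' importance. If you borrow KCR1, use its validated 20xUAS lines, since 5xUAS is untested.

The Aion advice comes from one larval cell type, so verify it. Whichever opsin you choose, record unlit, retinal-fed males beside driver-only and effector-only males. If song is abnormal, block stray light and, for Aion, retest after 595 nm closing light. If it stays abnormal, reduce expression before attempting silencing.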